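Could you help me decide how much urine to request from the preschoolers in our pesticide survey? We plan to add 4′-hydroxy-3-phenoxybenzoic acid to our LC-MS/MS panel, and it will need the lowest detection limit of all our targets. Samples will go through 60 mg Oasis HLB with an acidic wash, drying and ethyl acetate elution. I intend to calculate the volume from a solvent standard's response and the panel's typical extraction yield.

That calculation would be about tenfold too optimistic. Your extraction loses roughly nine-tenths of this metabolite, while 30 mg Bond Elut Plexa recovers it fully.

Run the whole panel on both cartridges, since 5-hydroxy-imidacloprid, for one, favors HLB. Spike three pooled urine aliquots per sorbent before extraction and three after elution, ahead of evaporation. Percent recovery is 100 times the first mean area divided by the second. Measure ion suppression separately against solvent standards.

Plan on Plexa, and set the children's volume from the recovery and suppression you measure with it.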